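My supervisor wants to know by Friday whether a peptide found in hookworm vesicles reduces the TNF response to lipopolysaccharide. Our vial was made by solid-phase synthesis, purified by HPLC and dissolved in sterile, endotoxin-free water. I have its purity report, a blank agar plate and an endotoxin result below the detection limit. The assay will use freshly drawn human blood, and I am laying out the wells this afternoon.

Ordinarily I would accept clean plating and endotoxin results, although both miss mycoplasma. That gap matters for secretions from cultured gut worms, where I would include ciprofloxacin throughout washing and culture and screen each harvest specifically. Our peptide was chemically synthesised, however, and has never been near a worm or its bacteria. The usual checks are enough. I will run a dilution series with and without lipopolysaccharide, include solvent controls, check cell viability and compare TNF within each donor.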